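This guidance is for choosing controls when testing how S-nitrosothiols affect receptor-driven G protein activation, measured by [35S]GTPγS binding. S-nitrosocysteine (CysNO) decays quickly, which makes an old stock look like a natural negative control. However, CysNO left for two days at room temperature in light and air almost abolishes receptor-stimulated binding in rat brain sections. Fresh CysNO acts selectively, enhancing muscarinic responses while reducing P2Y12 and lysophosphatidic acid responses.

The cause of the inhibition by aged stock is unknown. CysNO breakdown products are one possibility. Another is a change in the nitrite, acid and base mixture used to make the donor, such as a pH shift or oxidants formed from leftover nitrite. Either way, loss of S-NO absorbance shows only that the donor is gone, and does not show that what remains is inactive.

Before using aged stock as a control, test it as a separate treatment. On adjacent sections, measure basal and agonist-stimulated binding for each receptor of interest with buffer, fresh donor, aged donor and equally aged vehicle made without thiol. Inhibition by aged donor disqualifies it as a control, and inhibition by aged vehicle points to the mixture itself.

To establish specificity in brain sections, use thiol reversal and several fresh donors. Add 1 mM dithiothreitol during the 90-minute radioligand labeling at 20°C, which reverses the effects of fresh CysNO and S-nitrosoglutathione (GSNO). Repeat the treatment with other fresh S-nitrosothiols, such as S-nitroso-N-acetylpenicillamine, which produce the same pattern. Compare these with 0.5 mM nitroprusside and 0.25 mM 8-bromo-cGMP, which do not reproduce it. Reversible effects confined to S-nitrosothiols probably reflect S-nitrosylation, although S-thiolation remains possible.

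One way to prepare fresh GSNO is to mix 100 μl each of 100 mM sodium nitrite, 150 mM HCl and 100 mM reduced glutathione. Leave it for 10 minutes in the dark at room temperature, neutralize with 150 μl of 100 mM NaOH, check the concentration by UV absorbance and use it immediately. Apply 0.5 mM GSNO, or 1 mM fresh CysNO, for 60 minutes during GDP loading, protected from light and without dithiothreitol.

The inhibition is established for two-day-old CysNO on rat brain sections. With other donors, shorter or colder storage, membranes or live cells, take the cheap precaution of making donor fresh anyway. A spent stock is a valid control once it matches buffer in your own assay. By default, leave it out and rely on thiol reversal and several fresh donors.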